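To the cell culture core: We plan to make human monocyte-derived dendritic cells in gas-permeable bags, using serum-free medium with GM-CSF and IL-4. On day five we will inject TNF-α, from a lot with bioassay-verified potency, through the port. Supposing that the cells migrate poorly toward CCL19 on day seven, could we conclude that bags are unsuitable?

Reply: Inactive TNF-α would be the usual suspect, but your verified lot answers that. I am more interested in the fact that things enter this vessel and nothing leaves. Under that arrangement, signals from a finished stage keep acting and can counter those of the next.

Your bag will still hold IL-4. In serum-containing cultures matured with TNF-α alone, it reduces CCR7, chemotaxis and T cell stimulation, and a mere 1 ng/mL depresses CCR7. Whether this extends to serum-free bags needs checking, but you could be blaming the vessel for its contents.

Wash out the IL-4 before judging. Drain the cells on day five, centrifuge, and wash three times in large volumes of cytokine-free medium. Divide each donor's cells between two fresh bags containing 1000 U/mL GM-CSF and 20 ng/mL TNF-α, restoring IL-4 to just one. Compare migration after 48 hours, subtracting each bag's background without chemokine. If the bag lacking IL-4 does better, mature with only GM-CSF and TNF-α from then on.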